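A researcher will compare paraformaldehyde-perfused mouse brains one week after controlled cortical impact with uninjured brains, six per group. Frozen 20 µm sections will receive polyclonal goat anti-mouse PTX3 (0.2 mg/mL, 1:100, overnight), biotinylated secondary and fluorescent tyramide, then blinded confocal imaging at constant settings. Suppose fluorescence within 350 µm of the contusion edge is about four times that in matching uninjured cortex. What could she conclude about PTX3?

I picture a PTX3 molecule near the contusion. It has been secreted by an activated glial or vascular cell, released by a neutrophil, or carried in through a leaky vessel. If it binds matrix, it stays while perfusion washes away the circulating pool, and paraformaldehyde then fixes it in place. It should still be there when the antibody arrives at 2 µg/mL, an ordinary working concentration.

Could that antibody settle on relatives instead? PTX3 shares only limited sequence identity with other pentraxins and has a distinctive N-terminal region. To explain this result, a cross-reacting protein would need to bind well and rise sharply around the lesion. I think that less likely than a rise in PTX3 itself, which inflammation strongly induces.

I take the detection reagents more seriously, because injured cortex contains blood residues, phagocyte peroxidase and leaked mouse IgG that uninjured cortex lacks. With routine quenching, blocking and a cross-adsorbed secondary, these should be a modest contribution, unlikely to produce a fourfold rise across the whole band. An injured section stained with nonimmune goat IgG would show their size, and injured knockout tissue would settle antibody specificity.

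Finally, each bound antibody recruits enzyme that deposits many fluorophores, so brightness need not scale proportionally with antigen.

I think she can conclude that PTX3 immunoreactivity is markedly increased around the contusion at one week, most likely reflecting more PTX3 protein there. The fourfold figure describes fluorescence rather than concentration, and it does not establish which cells made the protein or whether it helps or harms recovery.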